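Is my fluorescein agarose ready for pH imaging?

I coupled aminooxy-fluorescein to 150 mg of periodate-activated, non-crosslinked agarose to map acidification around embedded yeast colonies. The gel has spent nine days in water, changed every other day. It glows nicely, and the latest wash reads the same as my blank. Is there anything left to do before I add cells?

**Best answer:** Yes. Agarose releases unreacted dye so slowly that washes can look blank while something like half the gel's signal is still unbound. That dye can wander, distort your map and affect the yeast. Dissolve the polymer to get it out.

Exclude light and use solvent-resistant filters. Drain the gel and rinse with 100 mL water, 150 mL acetone and 5 mL DMSO. Dissolve it completely in 20 mL DMSO (about 90 minutes), then add acetone until precipitation stops. Filter, rinse with 100 mL acetone and soak overnight in 200 mL acetone. Filter again, rinse with 50 mL water and 100 mL acetone, and air-dry for two days.

Then test the gel itself by fluorescence recovery after photobleaching. Recast at 1.5% from boiling water, cover with water and bleach several 10 µm spots on a confocal. Watch each for 500 seconds, and one for 1–2 hours. Intensity regained divided by intensity lost estimates the mobile fraction, which should be indistinguishable from zero. Save a water-washed scrap as a positive control, and purify again if your spots refill.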